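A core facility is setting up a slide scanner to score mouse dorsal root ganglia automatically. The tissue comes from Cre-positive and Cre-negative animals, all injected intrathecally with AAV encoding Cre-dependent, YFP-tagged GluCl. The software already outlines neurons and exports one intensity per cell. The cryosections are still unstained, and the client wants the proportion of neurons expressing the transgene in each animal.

Every exported intensity is label plus background. Tagged GluCl protein can be so scarce that antibody label disappears within background variation, leaving software no reliable boundary. Separation must therefore come from another molecule: detect the tag's mRNA by amplified in situ hybridisation.

Identically scanned negative-control-probe sections give background alone, so count neurons exceeding their mean plus two standard deviations, and divide by all neurons outlined. Applying that rule to the injected Cre-negative animals estimates leak.

How much antibodies miss is unmeasured; staining adjacent sections both ways would tell you.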